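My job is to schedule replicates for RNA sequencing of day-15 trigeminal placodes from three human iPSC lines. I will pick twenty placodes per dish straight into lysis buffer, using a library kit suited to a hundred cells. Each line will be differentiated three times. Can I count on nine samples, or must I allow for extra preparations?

Scant RNA is the usual fear, but twenty placodes comfortably exceed this kit's needs.

I do notice that I'm taking developing tissue away from its surroundings, which can redirect it if it goes on growing without their cues. Picked placodes lose CGRP during later culture, probably because the flat cells maintain peptidergic fate. That is why release experiments call for replating everything.

But a change of fate needs living cells and time apart. Mine will have their neighbours until the moment of harvest, and then be lysed. No extra preparations are called for. I'll pick as usual on day 15, collect one sample per line from each differentiation, and book nine libraries.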